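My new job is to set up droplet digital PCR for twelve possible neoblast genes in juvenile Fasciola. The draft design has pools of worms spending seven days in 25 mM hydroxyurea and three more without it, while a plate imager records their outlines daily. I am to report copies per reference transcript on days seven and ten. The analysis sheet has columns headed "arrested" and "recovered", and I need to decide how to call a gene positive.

The heading "recovered" is the first thing I need to change. Three days after this treatment, I should expect growing worms that still have very few EdU-positive nuclei. The imager would look reassuring, yet assuming full recovery could overstate labelled nuclei roughly sevenfold. Counting molecules precisely will not help if I expect the wrong pattern, because a real neoblast transcript should still be low on day ten.

1. I will collect treated and untreated pools of the same age on both days, replacing the hydroxyurea daily because it is unstable in solution.
2. I will reserve worms for EdU on identical schedules. Continuous labelling at 500 µM also marks descendants, so separate worms will get a final 24-hour pulse to show current proliferation.
3. I will add nanos and argonaute assays and calculate treated divided by age-matched untreated for every readout. The markers will set the expected drop, since copy numbers need not fall in proportion to labelled nuclei.
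4. I will call a gene positive if it falls with the markers and stays down while they and EdU stay down. One that climbs back alone more likely reflects general growth or relief from drug stress.
5. If the group wants a rebound test, I will first pilot lower doses, shorter exposures and longer washouts, take the mildest treatment that suppresses labelling, and verify that labelling returns. Growth slows from about 10 mM, but I cannot assume that dose is reversible.
6. I will check positives in worms kept without serum for seven days, where labelled nuclei should be around a fifth of fed levels and markers lower. Then I will confirm them by in situ co-localisation.

The evidence covers only this regimen and a short washout, and the transcript pattern is inferred from cell counts. I will not claim that the cells died. If my pulses show proliferation returning, I will expect the transcripts back too.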